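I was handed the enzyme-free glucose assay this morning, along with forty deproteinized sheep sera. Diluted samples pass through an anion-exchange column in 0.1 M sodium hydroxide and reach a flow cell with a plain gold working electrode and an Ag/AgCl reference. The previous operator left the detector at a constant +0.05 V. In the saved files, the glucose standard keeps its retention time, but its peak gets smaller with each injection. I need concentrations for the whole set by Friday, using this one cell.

The electrode is plain gold, so gold itself oxidizes the glucose, and the eluent supplies the hydroxide. That settles how I should clean it.

A fading glucose signal does remind me of Pt/Ni-carbon electrodes in neutral buffer. There, platinum generates local alkalinity and NiOOH does the oxidizing. Gluconate seems to stay on the oxidized nickel, so about a minute at −0.2 V between scans helps, while even slightly positive holds hurt. My cell has no nickel to retain anything. I am most likely seeing ordinary fouling of gold by oxidation products, and brief anodic cleaning is the established remedy. I will use normal pulsed amperometric detection.

1. I will prepare fresh, degassed eluent and check the reference electrode. If the gold looks discolored, I will polish and rinse it according to the manufacturer's instructions.

2. I will load a conventional three-potential waveform. Detection is at +0.05 V for 400 ms, with integration over the last 200 ms. Then +0.75 V for 200 ms removes adsorbed material while forming gold oxide, and −0.15 V for 400 ms reduces the oxide back to active metal. This repeats throughout the run.

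3. Once the baseline settles, I will inject my highest standard several times and plot peak area against injection number. I want no downward trend before I commit any serum. If one remains, I will look at the injector, the standard and the condition of the cell.

4. I will calibrate peak area against glucose concentration and dilute the sera into the linear range. The old constant-potential files cannot serve as a calibration.

5. I will run a blank and a check standard after every ten samples, and spike a few sera to confirm recovery.

If those checks pass, I can multiply by the dilution factors and report the concentrations in the usual way.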